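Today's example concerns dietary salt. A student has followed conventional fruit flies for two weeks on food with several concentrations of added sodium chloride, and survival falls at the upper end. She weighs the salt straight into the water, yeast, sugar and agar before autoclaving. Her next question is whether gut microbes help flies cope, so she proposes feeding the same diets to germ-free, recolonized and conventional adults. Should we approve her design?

The standard move is to keep the recipe and change only the microbes. Its weakness is that any carrier solvent comes along too. If a recipe contains 2.5% DMSO, germ-free flies can die from the carrier while conventional flies stay healthy, and you might credit bacteria with handling the test substance. In that case you would lower the solvent before starting.

But look at how she makes her food. The salt goes directly into the cooking water. There is no DMSO, and the only ingredient that changes across her diets is the one she wants to study. So yes, we approve the design as it stands.

She should run the three groups side by side at her existing concentrations, each with replicate vials and a control without added salt. She should count males and females separately and confirm microbial status as usual. Then she can ask how much salt reduces survival relative to each group's own control. If that reduction is reliably greater without microbes, she has evidence that they help flies tolerate salty food.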